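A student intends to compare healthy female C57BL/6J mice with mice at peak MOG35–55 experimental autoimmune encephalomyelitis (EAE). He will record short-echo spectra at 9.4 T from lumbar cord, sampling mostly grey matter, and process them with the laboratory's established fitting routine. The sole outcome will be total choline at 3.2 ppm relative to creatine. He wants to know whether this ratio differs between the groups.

When does glycine complicate the interpretation of such spectra?

It does so when the 3.56 ppm peak is taken as myo-inositol and evidence of gliosis. Glycine contributes heavily there, and its fitted level rises at peak EAE, so both must be fitted, and summed if inseparable.

Does that affect this student's outcome?

It does not. He is measuring only choline at 3.2 ppm against creatine, and the glycine singlet overlaps neither.

What should he do?

He should use the established routine, apply normal quality checks and compare total choline ratios between the groups.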